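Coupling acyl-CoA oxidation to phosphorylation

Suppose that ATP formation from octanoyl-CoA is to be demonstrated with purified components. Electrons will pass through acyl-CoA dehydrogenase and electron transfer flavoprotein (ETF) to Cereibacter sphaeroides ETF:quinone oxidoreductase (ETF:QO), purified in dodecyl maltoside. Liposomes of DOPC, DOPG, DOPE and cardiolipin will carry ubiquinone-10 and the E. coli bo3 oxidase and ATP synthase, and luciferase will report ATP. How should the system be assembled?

All three membrane enzymes must be present before detergent is removed. Mix cholate-treated liposomes with ATP synthase, then bo3 oxidase, then ETF:QO. Incubate in the cold, remove the cholate on a desalting column and collect the vesicles by ultracentrifugation.

Pipetting ETF:QO into completed vesicles is tempting, since the NADH dehydrogenase NDH-2 supports phosphorylation when supplied that way at 1 µM. With ETF:QO, however, roughly 0.5 µM or more depresses ATP synthesis, even from NADH. Electrons still flow, so oxygen consumption conceals the fault. Whenever ATP is the required product, co-reconstitute ETF:QO.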